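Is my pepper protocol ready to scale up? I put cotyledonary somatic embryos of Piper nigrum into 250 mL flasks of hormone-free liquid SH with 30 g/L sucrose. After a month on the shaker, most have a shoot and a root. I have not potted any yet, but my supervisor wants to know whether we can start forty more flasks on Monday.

Calling this a success now would overstate your usable plants roughly twofold. Sucrose-converted pepper has feeble taproots, and around half die in hardening despite extra rooting on charcoal medium. The sugar at conversion largely decides that outcome. Make the same SH with 30 g/L glucose instead, and expect thick roots that let almost every plantlet survive direct potting. Since this comes from a single laboratory, harden plants from at least three flasks of each recipe before committing forty. Pick whichever gives the larger conversion fraction times survival fraction.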